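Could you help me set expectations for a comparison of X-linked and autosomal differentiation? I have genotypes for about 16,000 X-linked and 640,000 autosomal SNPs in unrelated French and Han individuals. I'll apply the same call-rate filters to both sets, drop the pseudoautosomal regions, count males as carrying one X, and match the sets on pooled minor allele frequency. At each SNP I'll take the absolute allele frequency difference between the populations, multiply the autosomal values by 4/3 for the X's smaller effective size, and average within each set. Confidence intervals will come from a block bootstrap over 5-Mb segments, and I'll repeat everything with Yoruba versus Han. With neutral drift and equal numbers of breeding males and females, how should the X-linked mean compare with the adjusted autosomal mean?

Your filtering, frequency matching and hemizygous coding should make the sets reasonably comparable. Males reduce the number of sampled X chromosomes, but with a balanced sample this inflates sampling variance by the same 4/3 as drift.

Using raw frequency differences instead of Fst could mislead if the sets had very different allele frequencies, but your matching largely removes that concern.

The step that does more than intended is the multiplication. With three quarters of the effective size, the X accumulates about 4/3 as much variance in allele frequency. That factor applies to squared differences, or approximately to Fst. Absolute differences scale with the standard deviation, so they increase by only √(4/3), about 1.155. Multiplying the autosomal values by 1.333 overcorrects, and the bootstrap will simply put an interval around the biased comparison.

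Expect the X-linked mean to be roughly 0.87 times the adjusted autosomal mean, or 13% lower, under neutrality. Yoruba versus Han should show a similar deficit, though the approximation loosens with greater drift. That could be misread as sex-biased demography or conceal a real X-linked excess. Multiply by √(4/3) instead, or apply 4/3 to squared differences, and the means should approximately agree.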